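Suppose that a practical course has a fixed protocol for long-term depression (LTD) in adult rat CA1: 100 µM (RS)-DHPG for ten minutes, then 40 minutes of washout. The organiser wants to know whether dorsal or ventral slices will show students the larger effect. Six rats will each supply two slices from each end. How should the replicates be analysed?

Variation between rats is the natural concern, but every animal contributes to both sides of the comparison.

A subtler issue is that comparing tissues at one dose mixes their sensitivity with their capacity. That mixing does occur here. The customary dose gives about half-maximal LTD, and the EC50 is lower ventrally, near 70 µM against 120 µM dorsally. Measuring dorsal capacity would take about 1 mM, with a plateau check at 3 mM.

The organiser, however, needs only to know which tissue responds more to the course's fixed treatment. Whether the advantage comes from sensitivity or capacity, the same slices will be chosen, so further concentrations could not change the decision. Keep 100 µM, average the two slices from each end of each rat, and analyse the six pairs with a paired test. Report the mean difference with its confidence interval, and choose the tissue accordingly.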